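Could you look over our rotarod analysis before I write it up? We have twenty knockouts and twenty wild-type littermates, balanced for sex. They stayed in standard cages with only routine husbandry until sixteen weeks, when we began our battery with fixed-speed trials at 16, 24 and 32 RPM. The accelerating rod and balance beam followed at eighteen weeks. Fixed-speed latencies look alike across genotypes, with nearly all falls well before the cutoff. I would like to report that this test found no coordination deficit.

Your reading is reasonable. With matching latencies, I check whether the mice had been on a rod beforehand, since earlier practice can let impaired mutants catch up with controls. Your battery began with the fixed-speed test. The accelerating rod and beam came two weeks later and cannot have affected those scores, so you can use the ordinary analysis.

First, plot latency against speed for each genotype, looking at individual trials and each sex before pooling. Next, fit a mixed model with genotype, speed, their interaction, sex and trial as fixed effects, and with mouse and litter as random effects. Check the residuals, and state how many runs reached the cutoff. Then give the genotype difference at each speed with its 95% confidence interval, so readers can see how large an impairment remains compatible with the data.

If those intervals are narrow and include zero, write: "Knockouts showed no detectable coordination deficit on the fixed-speed rotarod at sixteen weeks." Put the test order in the methods as usual. This conclusion needs no additional cohort or task.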